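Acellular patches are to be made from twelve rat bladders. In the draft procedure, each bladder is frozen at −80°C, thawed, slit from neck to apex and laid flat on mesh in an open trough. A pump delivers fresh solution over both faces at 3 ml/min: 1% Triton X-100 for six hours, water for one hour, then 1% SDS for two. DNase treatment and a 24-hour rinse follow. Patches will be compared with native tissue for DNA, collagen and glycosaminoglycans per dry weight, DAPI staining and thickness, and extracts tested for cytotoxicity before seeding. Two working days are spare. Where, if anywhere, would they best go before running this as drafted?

The pump rate and timings describe how much detergent passes over the tissue and for how long. They are meant to stand for treatment of the whole wall. Fresh flow on both faces keeps the surfaces supplied, and the mesh gives access to the underside, so exhausted solution is unlikely to be a problem. In an open trough, however, liquid runs around the tissue with almost no pressure driving it through. Detergent must diffuse inward, and cell debris must diffuse out.

The untested assumption is that the wall is thin enough for this schedule. A rat bladder is very thin when distended, but once emptied and slit it retracts into a considerably thicker sheet with folded mucosa. Laying it flat does not restore the stretch. Diffusion time rises roughly with the square of thickness, so a wall three times thicker needs about nine times longer. Freezing and Triton will help disrupt cells, but two hours of SDS could still leave material in the middle of the muscle, where the much larger DNase molecule also has the poorest access. This is a risk, and the schedule may prove sufficient.

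The final measurements need no additions. DNA and DAPI will reveal incomplete clearing, collagen and glycosaminoglycans will indicate matrix changes, and the extract test addresses toxic detergent left after rinsing. Their limitation is timing, since they would reveal an uncleared core only after all twelve bladders had been processed.

Spend the two days taking one bladder through the drafted detergent and DNase steps, then rinse briefly and examine DAPI-stained frozen cross-sections from the center of the patch. If the full thickness is free of nuclei and diffuse DNA staining, run the other eleven unchanged. If a stained band remains, pin a second bladder stretched thin on the mesh and repeat the test, committing the rest to that arrangement only once the middle clears.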